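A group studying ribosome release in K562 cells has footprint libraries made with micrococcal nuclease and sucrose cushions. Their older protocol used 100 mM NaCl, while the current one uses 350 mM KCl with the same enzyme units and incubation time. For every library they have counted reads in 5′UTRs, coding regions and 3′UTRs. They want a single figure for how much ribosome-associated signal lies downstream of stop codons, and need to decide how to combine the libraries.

A fragment is counted only if it survives preparation. Let U be the number of potential 3′UTR footprints and C the number of other mRNA footprints, with surviving fractions u and c. The measured share is then

F = Uu / (Uu + Cc), which gives F / (1 − F) = (U/C) × (u/c).

The measurement thus multiplies biology by relative survival. If salt stripped the 3′UTR complexes, u/c would fall at 350 mM. However, they tolerate salt, while digestion removes them faster than coding footprints. Heavier digestion therefore lowers u/c and F. High salt tends to raise both, plausibly by slowing the nuclease, though that mechanism is not established.

It follows that averaging the two protocols mixes different survival ratios, even at equal enzyme units. Report F separately for each, with salt listed among the digestion conditions.

Results elsewhere are mixed, so verify the dependence locally. Run an enzyme series on portions of one lysate in each buffer, and gauge digestion from gradients, fragment lengths and the fraction of reads from 18S rRNA. If F agrees at matched digestion, enzyme activity probably explains the buffer effect.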